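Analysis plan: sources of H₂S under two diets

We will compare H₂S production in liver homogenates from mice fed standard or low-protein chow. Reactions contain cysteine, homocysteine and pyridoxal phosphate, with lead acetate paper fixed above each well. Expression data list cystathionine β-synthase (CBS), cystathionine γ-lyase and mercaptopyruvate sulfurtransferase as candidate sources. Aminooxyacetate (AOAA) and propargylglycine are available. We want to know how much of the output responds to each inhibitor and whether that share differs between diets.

Expected direction. The paper records production minus consumption. In bacteria, supposed CBS homologs are often the sulfide-consuming cysteine synthases CysK and CysM, and AOAA can then increase release, probably by blocking consumption. Our material is mouse liver. Mammals lack these cysteine synthases, and mouse CBS is an established H₂S producer. We therefore expect AOAA to lower the signal and will use the conventional analysis.

1. Divide each homogenate into vehicle, AOAA, propargylglycine and combined treatments, using a concentration series for each inhibitor. Hold protein, substrate and cofactor concentrations constant, since added pyridoxal phosphate affects AOAA potency.

2. Include boiled homogenate with substrates on every plate to measure nonenzymatic release. Distribute both diets across all plates.

3. Choose an exposure time that keeps vehicle spots below saturation. Scan the paper, subtract the blank, and normalize to protein. Confirm the main comparisons with methylene blue and sulfide standards.

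4. Calculate the sensitive fraction for each animal as 1 − (treated signal ÷ vehicle signal), after averaging technical replicates.

5. Compare total output and sensitive fractions between diets, with the animal as the unit of analysis. Report differences with confidence intervals.

6. Attribute the loss under propargylglycine mainly to the γ-lyase. Because AOAA can inhibit that enzyme as well as CBS, estimate the CBS share from the further loss when AOAA is added to propargylglycine. Label this estimate as approximate.

7. Report any remaining signal as resistant to these inhibitors. Assigning it to the sulfurtransferase would require a separate assay.

A dose-dependent fall under AOAA will be interpreted as reduced production. The design needs no additional arm for cysteine synthase activity.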